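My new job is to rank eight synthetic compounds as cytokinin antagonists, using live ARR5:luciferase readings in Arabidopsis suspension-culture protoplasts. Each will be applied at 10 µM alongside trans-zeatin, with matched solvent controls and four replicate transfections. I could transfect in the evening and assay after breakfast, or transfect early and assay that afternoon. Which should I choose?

The options differ in how long the cells make reporter before there is anything to report. If a product lingers, that early output becomes background, against which later changes look slight. Ranking needs room between a full response and none.

After a night, these protoplasts glow more at rest and show little induction, probably because of stored-up luciferase. Strong and feeble antagonists would bunch together, and I could end up ranking noise.

I'll take the afternoon, with readings starting six hours after transfection. Timing won't be enough, though. On its own this reporter may gain less than a tenth in total light from hormone, and it needs a co-expressed B-type regulator to give a useful range. I'll put 1 µg ARR2 plasmid with 3 µg reporter into each 200,000 cells, add 200 µM luciferin at hour six, treat at hour seven and read to hour seventeen. Each compound gets its own wells with and without 1 µM zeatin, and I'll rank the differences in area. Since excess ARR2 might hide weak antagonists, I'll first titrate the inhibitor ARR22 to check that partial inhibition shows.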